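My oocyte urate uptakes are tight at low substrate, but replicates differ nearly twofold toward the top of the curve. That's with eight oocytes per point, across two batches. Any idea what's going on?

My best bet is that urate is coming out of solution at the top concentrations. It dissolves poorly, and fine crystals carried along with an oocyte can add a lot of counts. Spin your highest uptake solution and count an aliquot before and after. A drop in the supernatant confirms precipitation. If so, dissolve urate fresh in dilute NaOH, dilute just before use, recheck the pH and keep it off ice.

Next is poor signal over background. If you add cold urate to a fixed amount of tracer, specific counts fall as transport saturates, and conversion to pmol magnifies the noise. Check whether the raw counts approach those of water-injected oocytes at the same concentration. If they do, use more tracer or incubate longer within the linear range, and give four or five quick, ice-cold washes.

Variable expression is less likely, since it should produce similar percentage scatter at low substrate. Leaky oocytes would tend to give isolated outliers, so plot the individual values.

Next time, run matched controls at every concentration and fit each batch separately, weighting for the variance. If the top solutions won't stay dissolved, drop those points, and report Km as a lower bound if the remaining curve doesn't approach saturation.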